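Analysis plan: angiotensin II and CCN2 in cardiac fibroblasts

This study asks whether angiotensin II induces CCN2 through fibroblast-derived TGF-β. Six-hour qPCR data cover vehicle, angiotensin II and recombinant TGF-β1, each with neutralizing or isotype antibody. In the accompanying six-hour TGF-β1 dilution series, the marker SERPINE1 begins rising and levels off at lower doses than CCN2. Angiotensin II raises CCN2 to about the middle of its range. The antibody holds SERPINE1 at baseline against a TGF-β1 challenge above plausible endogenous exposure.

The analysis will use the standard comparison of induction with and without antibody. Relying on a marker can produce a false negative when the endpoint saturates at ligand levels too low to drive that marker strongly. The dilution series shows the reverse ordering here. SERPINE1 is the more sensitive transcript, so holding it at baseline leaves too little activity to sustain CCN2. The CCN2 response is also below its plateau, where losing a contributing signal should be visible. The current antibody concentration will therefore be retained.

Normalized CCN2 Ct values from the vehicle and angiotensin II groups will be modeled with terms for stimulus, antibody and their interaction, with cell preparation as a blocking factor. The interaction will be reported as a ratio of fold inductions with a 95% confidence interval. The TGF-β1 groups will be displayed as controls.

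Reduced induction will support a contribution from extracellular TGF-β. A ratio near one with a tight interval will support independence from it under these conditions. A wide interval will be reported as inconclusive.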